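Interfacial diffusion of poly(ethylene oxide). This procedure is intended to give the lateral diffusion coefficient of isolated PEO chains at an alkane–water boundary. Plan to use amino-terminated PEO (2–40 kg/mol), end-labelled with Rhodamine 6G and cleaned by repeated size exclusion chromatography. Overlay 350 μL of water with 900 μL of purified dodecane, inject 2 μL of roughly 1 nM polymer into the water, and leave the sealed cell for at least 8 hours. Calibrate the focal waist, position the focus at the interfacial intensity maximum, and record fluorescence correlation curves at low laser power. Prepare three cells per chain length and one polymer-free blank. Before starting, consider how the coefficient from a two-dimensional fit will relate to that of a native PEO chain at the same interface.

If this gave a wrong coefficient despite clean blanks and agreeing cells, I would look first at the label, since every visible chain carries one. Rhodamine 6G has some affinity for the interface and could, in principle, hold an otherwise soluble chain there by one end. But PEO itself adsorbs at alkane–water boundaries. Even a few tenths of kT per segment adds up to roughly ten kT or more for the shortest chain, which has about 45 units, and far more for the longest. The dye is therefore joining a chain that already lies at the interface. To change diffusion greatly it would need to dominate the drag, and a group about a nanometre across, between liquids of similar viscosity, should not. Its effect will be greatest at 2 kg/mol, where it is about a fifth of the mass.

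The other thing a fluorescence blank cannot see is a non-fluorescent surfactant accumulating during the wait. It would need to form a film viscous enough to rival the drag of the two liquids, or to displace the polymer. With purified dodecane and a clean, sealed cell, that is unlikely.

Crowding by the polymer itself is negligible. You are adding about 2 fmol, which over an interface of roughly a square centimetre gives at most about a dozen chains per square micrometre, hundreds of nanometres apart. Incomplete adsorption after eight hours would mainly lower that count, and the picomolar solution contributes almost no signal.

I would expect the fitted coefficient, the squared waist divided by four times the diffusion time, to be a good estimate for an isolated native PEO chain, within the uncertainty of the waist calibration. It should fall with chain length, with any modest label bias concentrated in the shortest sample. The procedure can go ahead as planned.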